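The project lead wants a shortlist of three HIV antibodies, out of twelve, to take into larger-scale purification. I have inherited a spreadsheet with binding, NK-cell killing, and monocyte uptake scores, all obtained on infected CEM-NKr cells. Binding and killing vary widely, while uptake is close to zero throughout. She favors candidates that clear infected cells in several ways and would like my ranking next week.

Uptake scores arise when monocytes enclose antibody-coated cells and thereby acquire their p24. Each number therefore depends on whether the target can be swallowed at all. CEM-NKr cells exceed monocytes in size, which probably explains a column of zeros beside healthy binding. Ranking on this sheet could discard our best antibody for engulfment. The killing scores can stay, because killing requires only contact.

I need that column measured again on activated primary CD4+ T cells, with 10–40% of viable cells infected. I will titrate each candidate from 0.05 to 1 µg/mL on 30,000 targets, allow 30 minutes at 37°C, and add 90,000 dyed monocytes for three hours. The new score is the percentage of p24-positive monocytes less the matched irrelevant-antibody value, with surface CD3 exposing attached targets.

Other groups' experience is inconsistent, so I will test my explanation by running a few strong binders on the line in parallel. Until then, I will mark uptake as undetermined and call any shortlist provisional.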